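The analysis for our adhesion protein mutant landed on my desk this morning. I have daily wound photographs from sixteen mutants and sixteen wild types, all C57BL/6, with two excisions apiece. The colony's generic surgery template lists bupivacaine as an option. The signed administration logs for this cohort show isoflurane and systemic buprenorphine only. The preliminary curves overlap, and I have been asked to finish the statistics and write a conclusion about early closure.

What catches my eye is that the logs contain no local anaesthetic. Had the bupivacaine option been used at the wound site, I would hesitate over these curves. That drug can slow the first days of healing and wipe out a real genotype difference, even when all animals get it and finish closing on time. Labs have had mixed results with it, so I would have checked by comparing both genotypes with drug and with saline.

These animals never received it, so I have no reason to request that experiment. I'll proceed with the standard analysis.

I'll scale each wound to its initial area to get f(t), then add up [f(t) + f(t+1)]/2 for the five intervals from day 0 to day 5. Averaging the two wounds gives me sixteen independent values per genotype. I'll compare the means and give the confidence interval, with the full curves alongside.

If the numbers bear out the overlap, I'll conclude that we detected no difference in early closure on C57BL/6 under this analgesic regimen.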